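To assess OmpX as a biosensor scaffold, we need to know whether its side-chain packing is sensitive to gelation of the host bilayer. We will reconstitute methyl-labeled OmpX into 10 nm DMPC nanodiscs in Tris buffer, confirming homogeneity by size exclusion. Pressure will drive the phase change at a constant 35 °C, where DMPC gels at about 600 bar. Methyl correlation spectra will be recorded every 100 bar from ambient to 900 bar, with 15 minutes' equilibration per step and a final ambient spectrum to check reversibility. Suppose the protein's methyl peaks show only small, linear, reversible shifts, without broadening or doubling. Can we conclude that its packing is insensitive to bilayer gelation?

A flat protein response tells us about gelation only if the lipids around that protein gelled, so let's see how far we are pushing them. DMPC melts near 24 °C, and pressure raises that by roughly 20 °C per kilobar, consistent with the quoted 600 bar being a bulk value. At 900 bar we are therefore only about 6 °C into the gel phase. That is ample for the sharp transition of a large bilayer.

Our bilayer is tiny, though. Subtracting the scaffold belt leaves a radius of about 4 nm, and OmpX occupies the central 1.2 nm or so. At roughly 0.8 nm per lipid, we have three or four rings, one touching the protein and another touching the belt. Around half the lipids are thus boundary lipids, which order poorly. Even empty nanodiscs have shifted transitions spread over some 10 °C or more, equivalent to at least 500 bar. Our loaded discs might gel substantially, or only partly, and gradual ordering across the ramp could give nearly linear shifts that resemble ordinary compression.

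Other worries are smaller. Tris has a small ionization volume, so its pH barely moves. Fifteen minutes should cover both the dissipation of compression heat and lipid rearrangement, and 900 bar is unlikely to unfold this stable barrel. However, neither size exclusion nor the final ambient spectrum tells us what phase the lipids reached under pressure.

We can get that from the same sample by adding a quick proton spectrum at each step, provided some DMPC is protonated. Gelation should produce a pronounced, sigmoidal loss of acyl-chain peak height. If that has not leveled off by 900 bar, we extend the ramp until it does, hardware permitting.

As planned, we cannot conclude insensitivity, because there is a real risk that OmpX never experienced a substantial phase change. If its shifts stay linear through a lipid transition observed in those same discs, we can conclude that packing at the labeled methyls is insensitive to gelation in this nanodisc.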